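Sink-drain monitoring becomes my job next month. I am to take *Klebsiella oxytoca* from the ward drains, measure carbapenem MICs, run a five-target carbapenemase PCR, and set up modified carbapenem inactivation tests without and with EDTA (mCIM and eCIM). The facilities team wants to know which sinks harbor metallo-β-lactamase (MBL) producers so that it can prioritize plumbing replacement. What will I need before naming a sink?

Two positive disk tests won't be enough without an MBL gene. Meropenem-susceptible *Citrobacter sedlakii* with additional SED-1 gene copies can give that pair with no MBL, its weak serine activity emptying the disk in a dense suspension. *K. oxytoca* has its own chromosomal serine β-lactamase. That gives me reason to check, though I can't assume it behaves alike.

I also can't clear a drain on low MICs and a blank PCR, which would let something like IMP-27 through.

For these isolates I'll order imipenem and imipenem-relebactam disks and run a separate mCIM with each (1 µL loopful, 2 mL broth, 35°C, four hours). The comparison has no established breakpoint, so KPC, NDM and carbapenemase-negative controls go in every run. If relebactam brings back even a modest zone, I'll favor a serine enzyme, which might still be a real carbapenemase. Unchanged zones, borderline zones and other unresolved cases go for sequencing.

I'll name a sink as MBL-positive when a gene confirms it, and keep pending sinks under precautions with their class marked unconfirmed.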